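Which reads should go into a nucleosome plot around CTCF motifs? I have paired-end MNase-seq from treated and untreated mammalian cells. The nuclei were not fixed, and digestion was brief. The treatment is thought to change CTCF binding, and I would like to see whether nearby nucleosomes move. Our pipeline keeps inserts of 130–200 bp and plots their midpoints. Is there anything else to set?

Change the size filter. In lightly digested native chromatin, bound CTCF sites can yield fragments of about 122–137 bp, so your pipeline may draw bound factor as a nucleosome.

Make two tracks. Use 162–188 bp for flanking nucleosomes, many of which retain linker DNA, and 122–137 bp for the central signal. Leave out 138–161 bp, even though that sacrifices the familiar 147 bp class.

Results vary between labs, so check these limits by plotting fragment length against midpoint distance from the motif in your most strongly bound condition. The nucleosome minimum belongs above the lengths where the central cluster fades.

Apply the same windows to comparably digested samples. Count midpoints in 10 bp bins, smooth over three bins, and divide each track by its mean across the plot. This compares positioning, not absolute occupancy.

Expect a short-fragment peak inside a long-fragment gap. That gap could still conceal fragile nucleosomes. Before naming the particle or claiming CTCF loss, run H3 ChIP after light and heavier digestion, plus CTCF ChIP in both conditions.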